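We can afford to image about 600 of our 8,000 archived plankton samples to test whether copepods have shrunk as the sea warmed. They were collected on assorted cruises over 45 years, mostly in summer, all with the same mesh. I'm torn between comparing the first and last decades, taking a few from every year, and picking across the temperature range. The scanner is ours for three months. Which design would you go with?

I'd take a few from every year, matched for season and place. Comparing the first and last decades has more power for a steady trend, but confounds it with anything else that differs between them. Picking by temperature alone tends to compare places and months, so it wouldn't show shrinkage over time.

1. Use the catalogue to find the area and six to eight week summer window most consistently sampled, with comparable tow depths and time of day.

2. Draw about 12 samples per year at random within fixed subareas, spread over as many cruises as possible, since samples from one cruise are partly duplicates. That uses 540, leaving 60 for a pilot and replacements. Using one gridded temperature product, check that your chosen positions and dates warmed like the region, since a drift towards colder stations can cancel the warming you want to test. If they didn't, try tighter subareas, or limit your claims to the waters sampled.

3. Run about 20 pilot samples first, including some of the oldest, to check condition and speed. You need about ten a working day, including splitting and rinsing. Identification can wait until the scanner has gone.

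4. Scan in random order, with years hidden and a regular size standard, so that drift can't become a trend. If time runs out, you'll still have the whole period covered.

5. Measure prosome length in 30 to 50 adult females of each of a few dominant species, as well as the overall size distribution. This separates smaller bodies from a shift to smaller species or younger stages. Where scans can't resolve species or stage, use a microscope.

6. Model length against year, day of year and subarea, with random effects for year, cruise and sample. Then add temperature over the preceding month or so. If copepods are also smaller in unusually warm years after detrending, that is much better evidence for temperature, because storage time can't easily explain it.

I'd switch to early and late blocks only if the middle years lack comparable samples, and to the temperature range if your main aim becomes size change per degree.

Before choosing any jars, check the preservative history, because a change from formalin to ethanol could itself alter size.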